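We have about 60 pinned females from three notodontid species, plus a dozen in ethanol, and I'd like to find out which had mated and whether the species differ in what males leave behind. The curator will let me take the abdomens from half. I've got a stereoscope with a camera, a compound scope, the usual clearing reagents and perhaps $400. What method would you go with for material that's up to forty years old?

I'd dissect the bursae and score both spermatophore remains and shed cornuti. Many male notodontids leave deciduous, often star-shaped spines in the female, and these survive decades of drying as well as KOH. Spermatophores are less dependable because alkali can destroy them, so look before clearing fully.

Take about ten pinned females per species, spread across dates and localities, plus six from ethanol. Start with the ethanol ones, opened without KOH, to learn what intact contents look like. Also check existing male slides or published figures, since a species without deciduous cornuti can't leave any. Empty sockets on the vesica suggest shedding.

Try one pinned female per species first. Photograph the tip before brushing, in case there are plugs or lodged bristles. Soften the abdomen overnight in water with a drop of detergent, open it along one side and inspect the bursa. Then use 10% KOH at room temperature only as needed, checking hourly at first. Rinse, photograph the bursa unopened, and slit it in its own clean dish. Examine the contents and ductus in glycerol at 100 to 400x, cleaning your tools between females because loose spines travel easily. Don't count the signum, which is part of her bursal wall.

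Record spermatophore number and shape, and the number, size and form of cornuti. Either is evidence of mating, but cornuti counts don't give the number of matings. Score an empty bursa as "no evidence of mating". Treat each female as one replicate: a dozen per species can reveal clear differences in deposits, but only very large differences in mating rate.

Spend the money on fine forceps, a stage micrometer and microvials, so that all contents go back with their specimen. If the old bursae won't soften, clear them overnight and compare cornuti alone.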